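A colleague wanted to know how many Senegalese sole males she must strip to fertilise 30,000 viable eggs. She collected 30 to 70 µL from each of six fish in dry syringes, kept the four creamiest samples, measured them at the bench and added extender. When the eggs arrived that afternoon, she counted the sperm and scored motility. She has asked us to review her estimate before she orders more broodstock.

The order should wait, because her estimate probably understates what each male can supply. Stripped sole milt nearly always contains urine, however creamy it looks. Urine appears to activate sperm early, so the minutes before dilution cost her both motility and storage life. Sorting by appearance also threw away usable cells.

She should repeat the collection with modified Leibovitz extender already at the syringe tip, using 120 µL for her lowest expected yield of 30 µL. Every drop, urine included, goes straight into that liquid with gentle mixing. She can then subtract 120 µL from the final reading to find the milt volume, top up to four parts extender per part milt, and store at 4°C. Motility still declines within hours, so she should strip close to egg collection and score just before use.

Each male's supply is diluted volume × sperm concentration in that dilution × motile fraction. At roughly 1,600 motile sperm per viable egg, she needs 48 million, and dividing by the average supply gives the number of males. That ratio rests on limited evidence, so she should confirm it on a small egg batch.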